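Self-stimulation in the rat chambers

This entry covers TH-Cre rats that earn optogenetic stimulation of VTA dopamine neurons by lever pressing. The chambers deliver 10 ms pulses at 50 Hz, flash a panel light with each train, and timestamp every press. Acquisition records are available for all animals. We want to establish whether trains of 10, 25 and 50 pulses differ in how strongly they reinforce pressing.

Compare the trains with an enforced wait after each one. If stimulation is always available, even a modest train may keep an animal pressing as fast as it can, so unequal rewards give equal counts. Finding the right wait matters most. About 1 s can separate trains in mice, and 3 s can suppress them all, yet gradually trained rats can keep responding on 20 s intervals. The evidence is thin and the disagreement between labs is unexplained, so calibrate in these chambers.

1. Establish stable rates with immediate re-arming, and disable the panel light before testing. A cue can maintain pressing on its own.
2. Program a 1 s lockout beginning at train offset, so that every train is followed by the same minimum gap. Record presses during trains and lockouts separately, and reward neither.
3. Give one train length per session, in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s. A rebound in the closing block makes fatigue an unlikely explanation.
4. Take the final five minutes of each block, allowing rates time to adjust. Square-root transform the press counts and test the within-rat interaction between length and lockout. Trains earned is less sensitive because the schedule caps it.
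5. Extend the lockout gradually if all trains hold near baseline, and reduce it if all approach extinction rates. Rats may need a much longer wait than mice.
6. Calculate duration as D = (pulses − 1)/frequency + pulse width, giving 0.19, 0.49 and 0.99 s. Five minutes allows about 300/(D + lockout) trains, so scarcity cannot explain lower pressing for short ones. Confirm that any advantage of long trains survives excluding presses during stimulation.
7. Pilot random ratios of 5–10 as well. These can separate 20 Hz from 50 Hz in rats earning 1 s trains, although that may not extend to duration. Avoid borrowing ratios from food training, since they can collapse responding for light.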